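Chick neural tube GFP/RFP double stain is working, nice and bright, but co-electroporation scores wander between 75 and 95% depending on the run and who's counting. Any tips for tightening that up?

My best bet is that people are calling dim cells differently, with some real variation between electroporations on top. Have two people score the same ten coded images. Disagreement there comes from scoring, while run differences that survive a single blinded counter come from the prep or imaging.

1. Stain single-plasmid embryos with all antibodies to check bleed-through and cross-reactivity. Some rabbit anti-RFPs can also recognize EGFP, inflating overlap even when red-only cells look clean. If GFP-only cells show red that disappears without anti-RFP, switch antibodies and recheck, or use native red fluorescence, which may miss dim cells.
2. Fix the scoring rule. Outline cells on DAPI, measure each channel separately and set thresholds from those controls, for example the mean red in GFP-only cells plus three standard deviations, and vice versa. The unelectroporated side shows only background. Avoid judging yellow on a merge.
3. Agree on the denominator. Doubles out of all green cells and doubles out of all labeled cells can differ considerably.
4. Standardize the DNA. Aliquot one premix, at around 1 µg/µl of each plasmid, ideally with the same promoter. Keep stage, electrode spacing, pulses and harvest time constant.
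5. Image and sample consistently. Use unsaturated confocal planes at fixed settings and the same axial level, since weakly transfected edges give more apparent singles. Count a few hundred cells over three to five sections per embryo, and treat the embryo as your n.

If the spread persists and you need both genes in nearly every cell, put them on one plasmid with a 2A linker.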